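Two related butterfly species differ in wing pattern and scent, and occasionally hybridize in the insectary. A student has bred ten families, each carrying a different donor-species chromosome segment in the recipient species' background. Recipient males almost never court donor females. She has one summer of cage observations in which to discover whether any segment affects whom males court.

Offer F1 and recipient females, and compare their attractiveness within each family.

Why replace donor females? One segment may alter preference while remaining cues still prevent courtship. Hybrids may present weaker deterrents.

What should she calculate? After splitting each family's males evenly, she subtracts the fraction courting recipient females from that courting F1 females, seeking positive values. Other families are her reference, since carriers may court less overall.

What needs checking first? Success in butterflies is uncertain, so she should confirm that hybrids carry donor cues and are disfavored but sometimes courted.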